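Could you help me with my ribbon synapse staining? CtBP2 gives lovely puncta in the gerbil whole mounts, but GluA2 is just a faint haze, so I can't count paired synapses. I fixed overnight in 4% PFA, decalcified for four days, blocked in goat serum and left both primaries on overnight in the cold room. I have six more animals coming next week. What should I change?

Shorten the fixation first. Overnight PFA readily masks GluA2 in the postsynaptic density, while CtBP2 tolerates it. Flush 4% PFA through the round and oval windows, fix for about an hour at room temperature, then decalcify in EDTA only until you can dissect. Thinning the bone and changing the solution daily speeds that up.

The cold incubation is the next suspect. Block in 5% goat serum with 0.3 to 1% Triton, then leave the primaries on overnight at 37°C in a sealed, humid chamber. Follow with two one-hour rounds of secondary at 37°C. Check the antibodies too: the usual pair is mouse IgG2a anti-GluA2 (clone 6C4, around 1:1000) and mouse IgG1 anti-CtBP2 (1:200), each needing its own isotype-specific secondary.

If you can stagger the animals, fix one ear of the first for 20 minutes and the other for an hour, and stain both before committing the rest. Include a leftover overnight-fixed piece. If that works, the incubation was the problem, whereas failure everywhere points to the primary or secondary. You're looking for a crisp patch beside nearly every inner hair cell ribbon in a normal ear.

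For tissue you've already fixed, try citrate retrieval at pH 6 on a spare piece. If GluA2 remains hazy, PSD-95 is a reasonable alternative postsynaptic marker.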